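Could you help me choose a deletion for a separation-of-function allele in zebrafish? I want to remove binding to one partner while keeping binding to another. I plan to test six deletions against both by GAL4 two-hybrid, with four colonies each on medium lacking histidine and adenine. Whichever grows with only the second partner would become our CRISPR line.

You could raise a line whose protein still binds both. Some real interactions activate these reporters in only 5–20% of colonies, which four picks often miss. First patch about 100 individual colonies of the intact protein with the partner you want to lose, matching that number for both empty-vector controls. If a minority exceeds background by Fisher's exact test, try counting responders among 50–100 colonies per deletion. Near-universal growth with clean controls would persuade me to reserve large counts for your finalist. Order no guides until its negative holds across about 100 colonies.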